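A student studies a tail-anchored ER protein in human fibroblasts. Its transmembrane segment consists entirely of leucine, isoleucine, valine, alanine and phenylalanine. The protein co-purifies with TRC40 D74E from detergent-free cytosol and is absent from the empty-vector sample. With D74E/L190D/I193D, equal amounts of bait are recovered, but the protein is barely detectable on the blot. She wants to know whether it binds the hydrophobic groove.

Question 1: When can this groove mutant mislead?

It can mislead when a client stays bound and is dismissed. Golgins with a central transmembrane histidine can persist, possibly because the aspartates accommodate that residue. Such cases call for the opposite-charge mutant.

Question 2: Does that concern apply here?

It does not. Her segment contains no histidine or charged residue, and binding is lost.

Question 3: What should she conclude?

She should divide client by bait, compare with D74E, and report the drop as support for ordinary groove binding. This conclusion needs no lysine mutant.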